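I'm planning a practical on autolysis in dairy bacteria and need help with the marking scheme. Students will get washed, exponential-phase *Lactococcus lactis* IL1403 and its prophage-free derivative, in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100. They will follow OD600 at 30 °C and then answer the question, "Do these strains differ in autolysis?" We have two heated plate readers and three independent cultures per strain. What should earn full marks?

Change the experiment first, or students will reasonably answer "no" and miss a real difference. These strains lyse alike in Triton, and both lyse weakly without it at 30 °C. In plain buffer at 37 °C, the prophage-free strain lyses faster.

Set one reader to each temperature, and have students load every culture with and without Triton. They should plot 100 × (1 − ODt/OD0), using blank-corrected current and starting readings. Give full marks for judging each gap against variation between cultures and concluding that the difference appears in detergent-free buffer at 37 °C.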